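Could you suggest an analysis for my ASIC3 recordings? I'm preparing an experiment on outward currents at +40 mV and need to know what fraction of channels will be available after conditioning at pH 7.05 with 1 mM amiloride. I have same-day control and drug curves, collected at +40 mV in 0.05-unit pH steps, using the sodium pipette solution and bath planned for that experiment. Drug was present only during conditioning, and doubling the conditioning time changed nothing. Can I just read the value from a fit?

A rushed fit that forced both curves to share a slope could give you the wrong fraction, because amiloride can flatten the curve and pH 7.05 is likely to lie on its steep part. With the slopes free, reading off the value is correct.

There would be a larger problem if your curves came from a negative holding potential. Amiloride's midpoint shift largely disappears when depolarization relieves pore block, while its other gating effects survive, so each effect needs its own measurement before being used at another voltage. Yours were collected at +40 mV, exactly where you will use them. You need no correction or additional voltage series.

Normalize each cell's test currents to its response from pH 8. Fit control and drug separately to 1/[1 + 10^(n(pH50 − pH))], evaluate each fit at 7.05, and report the mean and confidence interval across cells. Compare that with your raw points near 7.05. If the midpoints differ by only about a tenth of a unit, that is normal at this potential, and you can proceed.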